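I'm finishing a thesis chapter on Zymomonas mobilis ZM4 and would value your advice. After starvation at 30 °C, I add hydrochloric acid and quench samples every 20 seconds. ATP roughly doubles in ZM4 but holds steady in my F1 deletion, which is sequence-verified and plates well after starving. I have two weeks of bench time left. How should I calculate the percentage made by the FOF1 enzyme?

Spend that time establishing a valid blank. Sequencing and colonies don't show that starved cells can make ATP during your assay. An F1 deletion may lose substrate-level production too, and subtracting it would then credit the enzyme with ATP from any source.

1. Obtain a verified FO deletion as well. Such a strain can use glucose normally yet still show an acid rise. The evidence for this is limited, so let your controls decide.
2. Culture the three strains with matched aeration near pH 6. Starve them for three hours in 100 mM potassium phosphate, pH 6.9, with 2 mM magnesium sulfate.
3. In 10 mM phosphate, give separate aliquots of every batch 5 mM glucose, a mock addition, or enough HCl to lower the pH by 3.5 units.
4. Use ATP per biomass, because fold changes hide unequal baselines. Compute R = ΔATP(pulse) − ΔATP(mock).
5. Most importantly, reject any mutant whose glucose R is well below ZM4's.
6. With an accepted mutant, take the acid values and calculate 100 × [R(ZM4) − R(mutant)] / R(ZM4).

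Present that percentage as provisional and the remainder as unexplained. If both mutants are rejected, omit the percentage.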